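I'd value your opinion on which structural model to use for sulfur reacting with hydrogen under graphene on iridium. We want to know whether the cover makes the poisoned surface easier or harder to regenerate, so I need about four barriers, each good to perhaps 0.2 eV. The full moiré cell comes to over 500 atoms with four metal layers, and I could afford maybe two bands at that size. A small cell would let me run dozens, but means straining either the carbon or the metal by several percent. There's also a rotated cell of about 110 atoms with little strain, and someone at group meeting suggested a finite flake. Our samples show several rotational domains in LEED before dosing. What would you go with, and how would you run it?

I'd use the 110 atom rotated cell. Your samples contain several rotations, so it is a reasonable model in its own right, and it is cheap enough to converge all four barriers. Straining iridium by several percent can shift adsorption energies by your whole error budget, while a flake adds edges that bind to the metal and distort the gap.

Use a dispersion-inclusive method such as optB88-vdW or PBE-D3, checking that clean graphene sits about 3.4 Å above the metal. Start with four layers with the bottom two fixed, a 400 to 450 eV PAW cutoff, a 3 × 3 × 1 mesh, 15 Å of vacuum and a dipole correction. Run climbing image bands with five to seven images to about 0.03 eV/Å, confirm one imaginary mode at each saddle, and check one barrier with denser k-points.

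Calculate both hydrogenation steps, forming SH and then hydrogen sulfide, with and without graphene in the same cell, so that much of the error cancels. Converge the bare paths first and use them as starting guesses. Try a few sulfur positions under the sheet, and derive all endpoints from one relaxed structure.

Run the covered paths twice, once with the graphene fully relaxed and once with every carbon's x and y fixed at their starting values and z free, never mixing the two sets of energies. A free sheet can slide to suit each intermediate, which a real, anchored one may not, and the difference could exceed your 0.2 eV. Trust conclusions that both series share, and report the rest as ranges.

The main risk is that a small cell lifts the whole sheet where a larger one would form a local blister. Match the experimental sulfur coverage as closely as you can, then spend your large cell budget on the controlling step, relaxing its initial state and refining the transferred saddle with the dimer method. Agreement within 0.2 eV supports the smaller model. Otherwise, check coverage, gap height and lateral registry before attributing the difference to rotation.

Keep the strained cell for scouting paths, with the strain in the carbon, and use a flake or ribbon only if edge entry is the question. Also compare hydrogen adsorption and product binding, since regeneration can be limited by getting hydrogen in or hydrogen sulfide out. Binding energies miss the entry and escape barriers at edges or defects, so include those if you model rates.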